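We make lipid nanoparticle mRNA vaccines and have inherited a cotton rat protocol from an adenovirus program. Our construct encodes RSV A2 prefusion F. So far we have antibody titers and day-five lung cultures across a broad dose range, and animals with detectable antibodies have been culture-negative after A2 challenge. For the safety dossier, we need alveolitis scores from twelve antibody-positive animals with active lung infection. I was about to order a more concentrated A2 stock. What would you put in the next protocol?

Hold that order. Your cultures suggest the nearly all-or-none matched protection familiar from Ad26 prefusion F vaccines. With those, a tenfold heavier A2 challenge seldom infects a responder's lungs and tends to worsen alveolitis across groups. Breakthrough comes when a barely established response meets the other RSV subgroup. Whether this carries over to mRNA is uncertain, so test it on a small scale first.

1. Find the edge of seroconversion. Try mRNA doses two- to threefold apart, aiming for about three quarters of animals to have binding or neutralizing antibodies before challenge. The Ad26 range of 2×10⁵ to 6×10⁵ particles cannot be converted into micrograms. Take most care here, since a dose just a few times too high may cross-protect.

2. Challenge those animals seven weeks after vaccination with RSV B Wash 18537 at an ordinary 10⁵ pfu. Culture lungs five days later and record the share of each group that is both seropositive and infected.

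3. Size the main group as twelve divided by that share. Supposing it is 30%, you need forty plus extras. If it is near zero, revisit the dose before scaling up.

4. Add protective-dose groups, because negative cultures do not rule out enhanced pathology. Also add mock-vaccinated, previously infected and formalin-inactivated vaccine groups, and require significantly greater alveolitis in the last than in the first two.

5. Keep three categories apart: antibody-negative with virus, antibody-positive with virus, and antibody-positive without virus. Compare each with all three controls, since merging them can bury a modest effect.

6. If the dossier needs matched challenge data, run lung RT-qPCR for NS1, normalized to beta-actin. Call samples positive above the mock-challenged geometric mean plus ten standard deviations, and check agreement with nasal titers. Do not count RNA-only animals toward your twelve, because they may have no infectious virus.

State in the dossier that findings in adult rodents leave risk to infants unresolved.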